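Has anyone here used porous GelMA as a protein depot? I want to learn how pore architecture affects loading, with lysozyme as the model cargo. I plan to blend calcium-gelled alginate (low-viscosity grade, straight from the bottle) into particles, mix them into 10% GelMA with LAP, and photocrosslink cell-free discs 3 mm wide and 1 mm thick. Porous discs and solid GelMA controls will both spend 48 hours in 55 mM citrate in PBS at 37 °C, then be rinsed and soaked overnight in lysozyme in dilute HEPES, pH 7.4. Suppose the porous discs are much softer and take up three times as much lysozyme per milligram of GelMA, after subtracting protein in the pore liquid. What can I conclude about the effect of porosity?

Your porous discs will have pores, but they will also be the only discs that ever contained alginate. That matters with this cargo, because at pH 7.4 lysozyme is strongly positive and alginate is densely negative, and dilute HEPES does little to screen their attraction.

The question is therefore whether the citrate wash removes the alginate or merely liquefies it. Citrate takes away calcium, and 48 hours should be ample for that in a 1 mm disc. The freed chains must still escape through crosslinked 10% GelMA, however, unless the pores connect to the surface. Even low-viscosity alginate is a long polymer, so I would expect some to remain in closed pores or entangled in their walls, although results on such retention differ between labs. Softening does not show that it has left, since pockets of dissolved alginate would bear little load too.

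Your correction for pore liquid would not catch this. It removes protein at roughly the bath concentration, while lysozyme bound to trapped alginate would be credited to the GelMA. A fairly small residue could matter, because alginate carries a carboxylate on every sugar unit and can complex more than its own mass of lysozyme.

Several other worries seem smaller. Both groups receive citrate and the same rinse, so that exposure is matched. Expressing uptake per milligram of GelMA handles the lower polymer content of porous discs. Pores could speed loading, but lysozyme is small and should penetrate a good part of a thin solid disc overnight. Extra pore surface is also an unconvincing source of threefold capacity when the protein can already enter the hydrated network.

I would conclude that alginate templating gives softer discs that hold more lysozyme, with retained alginate as the leading explanation for the uptake and the effect of porosity still undetermined. Before comparing architectures, make one batch with fluorescently labelled alginate of the same grade and quantify what remains after the full wash, to see whether there is enough to account for the extra protein. I am very sure the current comparison cannot isolate porosity, and fairly confident that residual alginate would contribute substantially, though that remains an expectation until measured.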